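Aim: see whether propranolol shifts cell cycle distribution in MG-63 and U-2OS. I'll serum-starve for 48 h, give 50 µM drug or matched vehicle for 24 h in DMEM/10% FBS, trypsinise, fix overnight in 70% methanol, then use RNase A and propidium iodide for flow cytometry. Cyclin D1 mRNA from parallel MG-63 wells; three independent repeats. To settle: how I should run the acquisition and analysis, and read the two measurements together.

A misleading result could arise if propranolol killed cells that were then discarded with the medium, leaving clean histograms of selected survivors. To create a ten-point rise, from 50% to 60% G1, killing would have to remove about a sixth of all cells, exclusively from S and G2/M. At 50 µM for 24 hours in serum, slowed growth is more likely than such selective death. Pooling floating and attached cells, and counting viable cells before fixation, will check this.

Timing also matters because drug addition coincides with release from starvation. Controls that have already divided return to G1, so delayed cells could appear enriched in S or G2/M. Many controls should still be in their first cycle at 24 hours, making reversal unlikely, although U-2OS may synchronise poorly. A sample taken at release establishes the starting distribution.

The plan is sound. Acquire PI on a linear scale at low flow rate, with matched cell density and settings, collecting about 20,000 singlets gated by area against width. Report sub-G1 separately, fit G0/G1, S and G2/M with one consistent model, and compare drug with vehicle within each line and repeat. Normalise cyclin D1 to stable reference genes. More G0/G1, less S and lower cyclin D1 with preserved viability would support delayed G1 progression in MG-63, without proving that cyclin D1 or beta-blockade causes it. Unchanged mRNA would not contradict a shift, since cyclin D1 is also regulated by protein turnover. The U-2OS conclusion rests on flow cytometry alone.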